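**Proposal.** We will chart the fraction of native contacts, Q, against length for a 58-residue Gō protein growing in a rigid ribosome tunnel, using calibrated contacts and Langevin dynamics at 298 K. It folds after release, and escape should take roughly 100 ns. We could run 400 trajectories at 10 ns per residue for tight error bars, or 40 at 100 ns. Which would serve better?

**Review.** These options differ in more than sample size, because they load a restricted space at different speeds while its clearance remains limited by diffusion. Wherever loading wins that race, a backlog can form and change the very arrangement being measured.

At 10 ns, about ten residues would enter during a single escape time. Growth that quick can increase Q, apparently by bunching the chain inside the tunnel. Four hundred runs could then put very tight error bars around early structure that slower growth would never show.

Take the 40 runs at 100 ns as your starting point. Folding after release does not free you to hurry synthesis, since each interval has to cover outward transport as well as local folding. Matching the escape time is no guarantee, though, as the threshold probably varies with friction and tunnel shape. Please budget for another 30 to 50 independent runs at 1,000 ns. Keep 100 ns if mean Q agrees within uncertainty at each length, and if it lies higher, lengthen the interval and repeat the tenfold comparison.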